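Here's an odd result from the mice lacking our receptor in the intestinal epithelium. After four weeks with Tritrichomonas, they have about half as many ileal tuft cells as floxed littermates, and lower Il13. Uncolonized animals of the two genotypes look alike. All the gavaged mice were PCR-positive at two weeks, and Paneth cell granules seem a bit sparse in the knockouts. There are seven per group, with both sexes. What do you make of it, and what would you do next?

It looks like a real defect in amplifying the tuft cell and ILC2 circuit, but you can't yet tell whether the knockouts respond less or receive less stimulus. PCR positivity doesn't establish equal burden, and altered Paneth cells could change the ileal environment. Lower Il13 fits either explanation.

I would work in this order:

1. Quantify Tritrichomonas in cecal contents, with ileal succinate if possible. Stool can miss a lower burden, and qPCR on ileal contents is unreliable. Plot tuft cell counts against cecal burden, since a genotype gap at comparable burdens suggests more than a colonization difference. Also plot your existing data by sex and cage to see whether one subgroup drives the result.
2. Give uncolonized mice of both genotypes 150 mM succinate in drinking water for a week. Normal expansion points toward colonization or succinate supply, though this dose could mask a partial defect. A weak response indicates a host defect.
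3. If the response is weak, give IL-25, around 500 ng intraperitoneally daily for three days. Rescue places the defect around tuft cell sensing or signal release. Alongside this, treat ileal organoids with 10 to 20 ng/mL IL-13 for two to three days to test epithelial differentiation directly.
4. Score lysozyme and MMP7 staining blind, including uncolonized animals. Granules are sensitive to fixation and fasting, and type 2 signaling itself alters Paneth cells. A defect before colonization would make them a more plausible cause.

Include Cre-only controls in the repeat. If cecal burden proves lower, compare genotypes after succinate as your main test of signaling, and pursue the Paneth cells as a separate lead.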